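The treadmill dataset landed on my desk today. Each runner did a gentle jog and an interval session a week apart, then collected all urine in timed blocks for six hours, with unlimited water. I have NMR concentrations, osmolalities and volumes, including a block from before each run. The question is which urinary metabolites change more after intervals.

Intervals probably made people drink more. If their osmolality dropped to a quarter of baseline, routine division would quadruple any reading that stayed put, even fitted noise. So each metabolite has to earn its correction.

I'll begin with peak identities and fits in the thinnest urine, tallying unquantifiable values per block and session. Widespread failure means dropping the compound or limiting its comparisons. Scattered low values can stay with flags, and nondetects will be censored, never replaced by a constant.

Next come log-log plots of raw concentration against osmolality, both pooled and within groups, since real release can mask dilution. I want slopes near one, though without an established threshold this takes judgment. Compounds sitting in a tight horizontal strip get documented and set aside undivided. The others get divided by osmolality and logged.

Finally, I'll revisit anything that peaks just as osmolality bottoms out. Having volumes, I can multiply them by concentration and compare matching blocks between sessions. A significant normalized difference may not hold as an excreted amount.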